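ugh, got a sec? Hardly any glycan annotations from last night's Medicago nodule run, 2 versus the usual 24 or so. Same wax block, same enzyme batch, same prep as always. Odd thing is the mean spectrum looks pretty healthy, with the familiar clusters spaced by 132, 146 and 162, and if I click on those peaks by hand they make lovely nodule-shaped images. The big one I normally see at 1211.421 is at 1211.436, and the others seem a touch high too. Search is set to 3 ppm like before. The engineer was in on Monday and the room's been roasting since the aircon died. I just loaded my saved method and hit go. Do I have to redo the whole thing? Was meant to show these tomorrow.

No, you very probably don't need to redo it. This looks like a mass calibration shift. Your big peak is about 12 ppm higher than usual, so a 3 ppm search will miss it, while the sugar spacings and nodule images say the prep worked. The hot room could have caused it, or your saved method may have loaded a calibration from before the engineer's visit. Either way, it should be fixable today.

First check the ppm error on several familiar peaks across the range. Useful theoretical sodium adduct masses are 933.317 (Hex3HexNAc2), 1065.359 (plus pentose), 1211.417 (plus pentose and fucose), 1257.423 (Hex5HexNAc2) and 1419.476 (Hex6HexNAc2). Use these rather than your usual 1211.421, which is itself about 3 ppm high. A quick search at 20 ppm should bring most of your usual list back, but treat that only as a diagnostic.

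Then recalibrate a copy of the data. If the ppm error is about constant, a single lock mass at 1211.417 will do, and if it varies with mass, fit several references spanning your range. Compare spectra from the start and end of the run too, because the room temperature may have changed overnight. If the peaks move, align each spectrum before recalibrating. Check that a couple of glycans you left out of the fit land within 3 ppm, then export again and rerun the normal search. Discard the two current hits unless they survive, as they may be chance matches.

If the software won't cooperate by tomorrow, extract the images by hand at the observed masses, with windows wide enough to cover any drift. Label them as provisional assignments matched to earlier runs, and mention the offset. That's perfectly reasonable to show.

Before the next run, calibrate once the room temperature is stable, save that into your method, and ask the engineer what changed on Monday. Red phosphorus or your usual calibrant takes only minutes to check.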